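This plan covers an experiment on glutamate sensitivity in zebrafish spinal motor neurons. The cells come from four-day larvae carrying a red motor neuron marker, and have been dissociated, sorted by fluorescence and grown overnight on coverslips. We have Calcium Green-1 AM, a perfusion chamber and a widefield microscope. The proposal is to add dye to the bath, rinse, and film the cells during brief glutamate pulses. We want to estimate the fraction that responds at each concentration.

An AM dye can enter nearly any cell it reaches, so which cells contribute signals depends on which have access to it. In a whole larva, that is a reason to peel only the skin and soak the intact muscle for an hour. Motor neurons are thought to collect dye through their peripheral axons, while deeper dissection could sever those axons and expose interneurons.

Our cells have already been sorted and plated. Their somata face the bath, and the red marker establishes their identity. Ordinary direct loading is therefore appropriate, and we will proceed as follows.

1. We will dissolve the dye in DMSO with Pluronic F-127 and dilute it in recording saline to a starting concentration of 5 µM.
2. We will incubate coverslips for 30 minutes in darkness, rinse them, and allow another 20 to 30 minutes for the cells to cleave the ester. A spare coverslip will show whether loading needs adjustment.
3. We will outline healthy, red-positive somata before viewing any responses, so that activity cannot influence selection.
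4. We will record a baseline, a saline-only pulse and each glutamate concentration, allowing full recovery between pulses. The order will vary between coverslips.
5. We will finish with high-potassium saline to identify cells capable of giving a calcium signal.
6. We will subtract nearby cell-free background and compute ΔF/F = (F − F0)/F0, taking F0 from the frames just before each pulse.
7. We will score a response when the signal stays more than three baseline standard deviations above rest for several frames, checking this rule against the saline pulse.

For each concentration, we will divide the number of responders among potassium-responsive cells by the total number of potassium-responsive cells. Independent cultures will serve as replicates, and we will report how many cells were excluded.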